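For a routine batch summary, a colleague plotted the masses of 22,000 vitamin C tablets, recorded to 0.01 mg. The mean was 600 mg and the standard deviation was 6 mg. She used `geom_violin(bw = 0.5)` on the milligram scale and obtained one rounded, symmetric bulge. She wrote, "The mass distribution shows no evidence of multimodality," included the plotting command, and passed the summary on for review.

The sentence can stand. A violin conceals real peaks when its smoothing is wide enough to fill the valley between them, as can happen with default `vioplot` even for very large batches. Here the bandwidth was explicitly set to 0.5 mg, a twelfth of the overall spread. Equal groups of spread σ appear separately beyond a distance of 2√(σ² + h²), and with h this small, that is practically the unsmoothed limit of 2σ. Her figure therefore reflects the shape of the masses, and her wording claims no more than that. Approve the summary as written.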